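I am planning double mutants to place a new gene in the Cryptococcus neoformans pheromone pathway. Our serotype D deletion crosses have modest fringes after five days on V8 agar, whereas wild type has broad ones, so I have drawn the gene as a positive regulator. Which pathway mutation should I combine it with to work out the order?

Verify that arrow first, because it determines the design. Repressor loss can trigger filaments by about 8 hours yet leave a modest late fringe.

Spread diluted, count-matched crosses on thin V8 films, and score filaments per cell in sparse interior fields around 8, 18 and 44 hours. If filaments come earlier and are more numerous, infer repression and test whether a signaling knockout abolishes them. If they are later and fewer, try rescue by pathway activation. Laboratories differ on this reversal, so check yours with parallel spots before building strains.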